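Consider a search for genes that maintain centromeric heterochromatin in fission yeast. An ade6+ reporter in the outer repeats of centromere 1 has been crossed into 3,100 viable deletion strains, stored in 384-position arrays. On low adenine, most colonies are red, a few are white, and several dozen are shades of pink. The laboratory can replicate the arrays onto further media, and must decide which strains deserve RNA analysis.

Choose the candidates by their growth without adenine. Colour finds severe silencing defects about equally well, but intermediate growers can be roughly four times richer in known silencing genes than pink colonies.

Pin each strain in quadruplicate onto PMG lacking adenine but containing the other required supplements. Include wild type, clr4Δ and the mild mutant sir2Δ, and use an adenine-supplemented copy to flag sick strains. Incubate at 32°C for about five days, until sir2Δ separates from wild type. Score growth as 1 (strong), 2 (intermediate), 3 (slightly above wild type) or 4 (wild type). Shortlist every strain scoring 1 or 2. Do not demand a colour change or set places aside for pink strains.

Because the evidence for this cutoff is limited, divide known silencing genes by total strains in each class of each readout. Extend the list until known genes stop appearing, and check that it contains mild ones.

Finally, verify deletions by PCR and look for at least doubled native centromeric transcripts by RT-qPCR. Some weak defects, including those of SHREC mutants, may escape detection.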